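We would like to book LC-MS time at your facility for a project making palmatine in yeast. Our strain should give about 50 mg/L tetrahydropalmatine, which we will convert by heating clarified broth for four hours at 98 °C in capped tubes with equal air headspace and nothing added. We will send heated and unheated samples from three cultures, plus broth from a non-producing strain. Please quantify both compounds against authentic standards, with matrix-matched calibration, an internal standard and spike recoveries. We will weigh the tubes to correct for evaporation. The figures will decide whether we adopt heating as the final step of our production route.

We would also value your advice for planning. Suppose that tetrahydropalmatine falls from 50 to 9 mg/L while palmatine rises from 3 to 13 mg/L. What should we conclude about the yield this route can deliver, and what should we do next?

On those figures, 41 mg/L of tetrahydropalmatine disappears and 10 mg/L of palmatine appears. Their molecular masses are nearly equal, so I get a 20% yield on starting material, with about 31 mg/L unaccounted for. What the route can deliver depends mostly on what that missing portion is.

I doubt it is measurement error, since your calibration, internal standard and recoveries should handle ion suppression, and weighing covers evaporation. An outright shortage of oxygen also seems unlikely. The substrate is only about 0.14 mM, and a millilitre of air holds roughly sixty times the oxygen needed per millilitre of broth, although other broth components could consume some.

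The chemistry gives me a better candidate. Reaching palmatine takes two successive oxidations, passing through dihydropalmatine or its iminium form. An assay for just the two end compounds would count that intermediate as lost, even though it might still become product. Alternatively, the material could have become an N-oxide, 8-oxopalmatine or adducts with broth components, or stuck to solids formed during heating. Palmatine itself might also degrade. Spikes added after heating would not reveal those losses.

These possibilities point to opposite decisions. If the missing material is destroyed, converting the remainder at the same selectivity gives only about 24%. If much of it is intermediate, longer heating or a finishing oxidation could give far more. I think an intermediate is quite plausible, but a single time point cannot tell me whether it dominates. I would therefore call 20% the yield at four hours, without treating it as the ceiling.

Before you decide, I would run a time course using separate tubes at zero, two, four, eight and sixteen hours, and I would add full-scan acquisition to the quantification. I would look for a separately eluting peak at m/z 354, between the substrate at 356 and palmatine at 352, that rises and then falls as product accumulates. Please freeze the samples promptly, since an intermediate could keep oxidising while it waits, and heat palmatine in your non-producer broth alongside them to test whether the product survives and stays in solution. If palmatine keeps climbing at that peak's expense, heating is worth optimising. If it levels off with no intermediate left, I would change the final step.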